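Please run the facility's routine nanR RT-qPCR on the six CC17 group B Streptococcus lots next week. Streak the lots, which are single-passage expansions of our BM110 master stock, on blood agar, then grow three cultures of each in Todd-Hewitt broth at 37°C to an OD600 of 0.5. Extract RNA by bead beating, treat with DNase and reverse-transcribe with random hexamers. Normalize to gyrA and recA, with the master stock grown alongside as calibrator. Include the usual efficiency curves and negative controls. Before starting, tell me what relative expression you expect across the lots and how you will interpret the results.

I expect all six lots to sit near a relative expression of 1, with most means between about 0.7 and 1.4. Each is only one passage from the calibrator, which leaves little opportunity for a regulatory variant to take over. I am confident about the overall similarity, although that range is my estimate of ordinary culture and assay scatter.

Could the media create a difference? Blood agar supplies sialylated material that might influence the nan genes, but any induction should fade over several generations in broth. Todd-Hewitt contains glucose, which can repress sugar utilization genes as well as feed the cells, and its fermentation acidifies the culture. That might keep nanR expression modest, but at an OD600 of 0.5 the lots and master stock should be in the same metabolic state. Likewise, any peculiarity of nan regulation in CC17 is shared with the calibrator and cancels in the ratio.

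On the extraction side, bead beating heats and shears RNA, but short amplicons tolerate that, and uneven damage would probably show as disagreement between gyrA and recA. Random hexamers also copy ribosomal and antisense RNA, so my signal will not be strand-specific, which does not matter for comparing lots. Residual DNase could attack cDNA, but routine inactivation deals with it, and the no-RT controls will expose surviving genomic DNA.

I will run the assay as written, calculating efficiency-corrected ratios against the geometric mean of both references and treating the three cultures as the replicates. With clean controls and stable references, I will read values near 1 as consistent nanR expression under these conditions. I will flag a shift of roughly twofold or more across all three cultures as a possible lot difference, and report signal near the negative controls as unquantifiable.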